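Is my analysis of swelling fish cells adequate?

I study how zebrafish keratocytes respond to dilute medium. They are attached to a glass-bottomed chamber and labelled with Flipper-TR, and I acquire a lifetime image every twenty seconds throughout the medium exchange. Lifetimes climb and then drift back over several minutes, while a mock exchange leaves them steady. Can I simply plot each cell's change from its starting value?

Yes, you can. Brief responses get lost when cells recover before reaching the objective, for example during collection or settling. That is when it helps to fix prestained cells mid-response and check them against a fixed osmotic pair. Your acquisition runs right through the exchange and already resolves both the rise and the return, so stay with live imaging. Fit two exponentials, take the lifetime carrying most photons, and plot its change for each cell beside the mock traces. Describe the rise as consistent with temporarily increased tension.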